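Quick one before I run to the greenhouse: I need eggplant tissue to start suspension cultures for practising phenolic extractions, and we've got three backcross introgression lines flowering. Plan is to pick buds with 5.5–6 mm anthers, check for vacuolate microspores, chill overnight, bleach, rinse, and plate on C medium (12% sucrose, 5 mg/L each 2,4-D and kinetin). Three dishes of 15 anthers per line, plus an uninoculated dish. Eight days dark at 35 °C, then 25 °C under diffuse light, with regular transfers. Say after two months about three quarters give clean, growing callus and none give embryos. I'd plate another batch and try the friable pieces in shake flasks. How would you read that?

What we need from these anthers is dividing eggplant tissue that yields phenolics, so let's judge the result against that.

The first question is where the callus comes from. Anther wall, connective tissue and filament stumps can all proliferate under this much auxin and cytokinin, so abundant callus without embryos could well be largely somatic. Picking vacuolate microspores doesn't guarantee that they are the cells that grow. That would matter if we wanted doubled haploids or a ranking of androgenic ability, but somatic and microspore-derived cells can both make phenolics. Mixed ploidy and segregating introgressions are equally harmless for extraction practice.

Should the missing embryos worry us? Embryo formation in eggplant depends strongly on genotype and usually involves moving to a medium with less hormone and sugar. Their absence tells us little about the health of the callus, and we have no plants to regenerate. The 12% sucrose and heat treatment are stressful, and leaf explants might be quicker, but three quarters of the anthers growing would show that the method supplies enough material.

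Contamination could still appear in liquid, since the uninoculated dish checks only the medium and handling. However, two months of clean growth through repeated transfers is reassuring, and a cloudy flask would cost us little. Eggplant callus can also brown as its phenolics oxidize, or stay in hard lumps. Choosing growing, friable pieces already addresses both, and trying them in flasks is the direct test of whether they disperse.

I would read this as a workable source of callus, of undetermined origin, and I am fairly confident that it suits your purpose. The remaining risk is that some pieces adapt poorly to liquid, which the second batch helps cover. Go ahead as planned with the new plates and shake flasks.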